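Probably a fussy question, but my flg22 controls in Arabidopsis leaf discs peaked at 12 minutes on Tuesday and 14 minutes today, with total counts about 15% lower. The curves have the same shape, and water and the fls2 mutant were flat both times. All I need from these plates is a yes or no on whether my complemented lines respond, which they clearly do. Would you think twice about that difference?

No. A two minute shift and 15% lower counts are well within normal variation between days for leaf discs. Your flg22 controls responded, water and fls2 stayed flat, and the complemented lines clearly respond, so score them as a yes and carry on.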